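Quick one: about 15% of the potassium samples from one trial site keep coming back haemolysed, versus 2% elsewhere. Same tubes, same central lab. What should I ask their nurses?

Ask first, "Do you take the trial bloods from a cannula or by fresh venepuncture?" Cannula draws are my best bet for a gap that large, and the fix is a separate venepuncture with a 21 gauge straight needle, ideally at the antecubital fossa.

Next, ask whether they use syringes or very fine needles. Pulling hard on the plunger or forcing blood into the tube ruptures cells, so they should draw directly into the tube or let it fill through a transfer device. Ask too about slow draws from hand veins, tourniquets left on beyond a minute, underfilled tubes and shaking. Tubes should be filled fully and inverted gently.

Then ask what happens after the draw. Do samples go through a pneumatic tube, wait for hours before spinning, or travel unspun against frozen packs? Hand carry them, keep whole blood at room temperature, and separate within two hours, allowing serum about 30 minutes to clot first. Check their centrifuge settings against the lab manual, including any confusion between rpm and g.

The quickest way to narrow it down is to list the haemolysed samples by collector, draw method and shipment. Clustering by nurse or method points to collection, while whole bad shipments point to transport. If their routine local samples from the same draws are fine, focus on trial processing and shipping. Failing that, watch a few collections through to packing, since people tend to describe the procedure as it is written.

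Meanwhile, repeat any haemolysed potassium that matters for safety or dosing, locally and promptly, because haemolysis raises the result and can hide a true low.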